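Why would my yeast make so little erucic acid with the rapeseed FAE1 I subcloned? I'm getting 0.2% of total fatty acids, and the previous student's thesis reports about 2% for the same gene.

My best bet is weaker expression, from either the culture conditions or the new construct. The quickest test is to run the student's plasmid, yours and an empty vector in the same strain, three colonies each, following the thesis protocol. If only yours is low, it's the construct. If both are, look at culture and analysis.

- Induction may be poor. With a GAL promoter, leftover glucose represses expression, so preculture fresh transformants in 2% raffinose dropout, then induce with 2% galactose for about 48 hours. Try 20 to 22 °C alongside 30 °C.
- Subcloning may have changed something. Sequence the whole plasmid, looking for mutations, an upstream ATG or an unintended tag, and compare promoter and copy number with the original. If the template came from canola, check residue 282, where phenylalanine in place of serine inactivates the enzyme.
- The student may have fed substrate. Yeast has little 20:1, so try about 0.2 mM 11-eicosenoic acid dispersed with Tergitol.
- The measurements may differ. Check whether the thesis summed the 22:1 isomers, since yeast also elongates palmitoleate, and confirm your peak with a methyl erucate standard.

If the old plasmid is gone, sequence yours while testing induction. Should both check out, try a codon-optimised gene in a high-copy vector such as pYES2.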